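Does a repeatable result have to survive a change of setup? In protein simulation, several runs on one molecule can agree about which model of atomic forces best matches experiment, yet a different molecule can reverse the ranking. Repeats measure the noise within a setup and miss the variation between setups.

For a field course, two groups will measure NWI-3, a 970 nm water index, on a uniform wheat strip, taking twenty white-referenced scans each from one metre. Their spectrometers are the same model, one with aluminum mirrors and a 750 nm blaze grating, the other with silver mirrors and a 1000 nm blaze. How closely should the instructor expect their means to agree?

| Role | Simulation | Field course |
|---|---|---|
| Repeated | Runs | Scans |
| Held fixed | Protein | Optics |
| Missing from error bars | Protein differences | Instrument differences |

The means may lie further apart than their error bars allow, and a careful group could be marked down for poor technique. The analogy supplies neither the sign nor the size of the gap.

White referencing does not guarantee matching 970 nm indices from different mirrors and gratings. Whereas simulators must sample many proteins, the class can calibrate its two setups directly. Have both groups read the same wet and dry plots simultaneously, with identical geometry, panel and smoothing. Choose a reference unit and adjust the other by the mean difference, or by Deming regression if the difference trends. Test the adjustment on fresh plots before comparing the groups' means.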